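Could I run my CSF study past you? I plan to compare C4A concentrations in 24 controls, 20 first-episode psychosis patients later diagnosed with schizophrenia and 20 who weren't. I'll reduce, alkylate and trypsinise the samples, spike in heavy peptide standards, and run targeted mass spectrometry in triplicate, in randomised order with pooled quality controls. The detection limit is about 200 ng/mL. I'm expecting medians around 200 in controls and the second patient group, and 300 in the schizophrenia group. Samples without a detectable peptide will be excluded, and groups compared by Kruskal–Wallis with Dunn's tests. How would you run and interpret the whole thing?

I start by setting the detection limit beside the expected concentrations. Both the limit and two of the medians are 200 ng/mL, so about half of the controls and half of the non-schizophrenia patients will be undetectable. Excluding them removes the lowest values, and removes them unequally between groups.

To size that up, I'll assume roughly log-normal values with a spread of about 40%. Only around 15% of the schizophrenia group would fall below the limit, leaving about 12 controls, 10 other patients and 17 schizophrenia patients. The surviving medians would be roughly 260, 260 and 325 ng/mL. A true 50% elevation shrinks to about 25%, with a third of the participants gone. Triplicates and heavy standards cannot undo that selection, and measurements just above the detection limit will be imprecise anyway.

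I also wonder about C4B, which is nearly identical to C4A. A shared peptide would measure total C4 and could substantially dilute the difference, but choosing a peptide spanning the isotype-specific residues settles that.

As written, I expect the study to underestimate the difference and quite possibly miss it. I would first use pooled CSF to bring the quantification limit down to roughly 50 ng/mL, through more input, peptide enrichment or better chromatography. I would keep the randomisation and quality controls, and retain every sample whose heavy standard shows that the run worked. Non-detects should enter Kruskal–Wallis and Dunn's tests as tied lowest ranks, with censored regression on log concentration to estimate the effect size. I would also report detection rates, expecting roughly 50%, 50% and 85% with the present assay, and check C4A copy number, since some non-detects may lack the gene. Higher values in the schizophrenia group on that full analysis would support an association with later diagnosis, whereas a null result after exclusion would say little.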